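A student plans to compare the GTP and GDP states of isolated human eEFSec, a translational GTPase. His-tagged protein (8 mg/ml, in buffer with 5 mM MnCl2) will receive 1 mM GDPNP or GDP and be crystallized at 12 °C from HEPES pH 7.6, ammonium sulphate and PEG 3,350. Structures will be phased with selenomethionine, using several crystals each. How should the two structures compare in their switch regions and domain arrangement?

Let's start with whether GDPNP will give us the GTP state. Its bridging NH can alter hydrogen bonding and weaken binding, but it keeps the γ-phosphate that the switches sense, and manganese substitutes well for magnesium. We have 1 mM nucleotide against roughly 0.12 mM protein, so even a dissociation constant of tens of micromolar would give near saturation. Failure to switch is possible, but nothing here makes it likely.

Could sulphate make the GDP complex look GTP-like? It would have to sit beside the charged β-phosphate at high occupancy and organize the switches without a covalent link. That is unlikely, and we can check the density.

So we should see distinct states. With GDPNP, switches 1 and 2 should gather around the γ-phosphate and metal, while with GDP they should relax or become partly disordered. We needn't expect EF-Tu's dramatic rearrangement, because SelB-type factors can keep a similar core in both states. Most likely, domains 1–3 will shift modestly and the appended domain 4 will move more visibly, with its exact angle subject to crystal packing.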